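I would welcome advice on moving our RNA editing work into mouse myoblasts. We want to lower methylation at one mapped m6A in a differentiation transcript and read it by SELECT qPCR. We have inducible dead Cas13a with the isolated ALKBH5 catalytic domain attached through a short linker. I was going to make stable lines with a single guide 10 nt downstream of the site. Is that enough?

That guide alone is a risk. In human embryonic stem cells, this editor can demethylate a site with covering guides where flanking guides fail, and your myoblasts may behave similarly. Test pooled cells first. Compare two spacers covering the adenosine, one complementary to −14 through +13, with one guide 3–10 nt away on each side. Induce for 48 hours and look for increased SELECT product relative to transcript abundance. Include uninduced, non-targeting and inactive H204A controls. Make your lines with whichever guide performs best against those controls.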